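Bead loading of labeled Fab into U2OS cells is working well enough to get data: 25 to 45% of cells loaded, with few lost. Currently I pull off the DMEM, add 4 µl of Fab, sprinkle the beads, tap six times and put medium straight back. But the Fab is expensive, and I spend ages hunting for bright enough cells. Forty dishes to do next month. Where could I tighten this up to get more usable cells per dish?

My first change would be to remove residual medium more thoroughly. Even 10 µl left behind dilutes your 4 µl of Fab more than threefold. Tilt the dish, aspirate again at the edge of the glass and add the Fab immediately, working one dish at a time so the cells don't dry.

- Load a small, marked central area and start imaging there, which cuts the hunting.
- Aim for about 80% confluence, so more of the Fab lands on well-attached cells.
- Use a single layer of clean, dry beads around 100 µm across. Sprinkling through mesh prevents clumps.
- Since you lose few cells, try eight to ten taps, backing off if patches peel.
- After an hour or two of recovery, rinse into phenol red-free medium, run a low-power tile scan and save the bright cells' positions.

Before the forty, compare your current method, better draining, and draining plus extra taps on two dishes each, counting usable cells at fixed exposure. If they're still dim, try the same amount of Fab concentrated into 2 to 3 µl.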